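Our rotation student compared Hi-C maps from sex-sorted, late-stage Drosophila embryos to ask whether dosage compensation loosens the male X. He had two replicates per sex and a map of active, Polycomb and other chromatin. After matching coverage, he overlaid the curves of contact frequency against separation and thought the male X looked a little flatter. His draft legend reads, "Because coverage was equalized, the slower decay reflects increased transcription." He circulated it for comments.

The legend claims too much. Female X chromosomes pair, while the male X has no partner, and equal coverage does nothing about that. Simulations predict that an unpaired fibre makes relatively more mid- and long-range contacts with no change in chromatin state, probably because it bends more easily. He needs to estimate that effect before crediting transcription.

He should first put a number on the shift. Starting from raw cis counts downsampled to equal coverage, he should balance each chromosome separately, omitting the first two diagonals. Next he should take the median contact P at each separation s and fit log P = a + b log s where it looks linear, trying 50–375 kb for 25 kb bins. Expect a male X slope roughly 0.1 less negative than the autosomes. The gap should exceed differences among paired arms, distinguish the male X from the female X, and persist across replicates and normalizations.

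The missing control is a self-avoiding, semiflexible copolymer made of 10 kb beads labelled from his state map. Reasonable starting values are 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and 0.009 bp/nm³ density. In one condition, homologs start together, tethered at about 100% of active, 75% of Polycomb and 50% of other beads, unless he has embryo-specific estimates. In the other, they start apart and untethered, with everything else identical. He must rerun the dynamics, since just discarding inter-homolog contacts prevents refolding and steepens the curve. For each condition he should sample a few hundred trajectories, score contacts within 160 nm and fit as before.

Finally, he should separate the measured and simulated curves by state. Active chromatin decays slowly even when paired, but simulated unpairing shifts all states similarly. Flattening in inactive regions would therefore be consistent with lost pairing.

The revised legend should allow both causes, and say that the pairing estimate depends on one model in which flexibility is inferred.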